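It is easy to read a drop in phage plaques as proof that a CRISPR enzyme has degraded the phage's DNA. In one system, though, M13 plaques remain suppressed without that enzyme, because the complex that recognises the DNA protects by attachment alone.

It is equally easy to assume that swapping glucose for galactose starves activated dendritic cells. These immune cells turn to respiration, and their energy sensor never fires. In each case, a backup maintains what the experimenter expected to stop.

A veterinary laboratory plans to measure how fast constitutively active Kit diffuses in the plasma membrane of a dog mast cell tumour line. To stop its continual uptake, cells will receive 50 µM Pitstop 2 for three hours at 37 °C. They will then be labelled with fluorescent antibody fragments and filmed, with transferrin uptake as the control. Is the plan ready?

Only one entrance is blocked and monitored, leaving room for a backup. Clathrin stands where glycolysis stood, and rafts may substitute as respiration did. In mouse, rat and human mast cell lines, clathrin blockade alone can actually deplete mutant Kit, probably through raft uptake and quicker degradation. The films might thus follow an unrepresentative remnant.

Reports conflict, and in dog cells this remains a suspicion, so a pilot comes first. Combine the Pitstop 2 with 1 µg/mL filipin to close both entrances for three hours, alongside vehicle and each drug alone. Film under the double block only if Kit stains at the membrane and blotting shows as much mature receptor as in vehicle.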